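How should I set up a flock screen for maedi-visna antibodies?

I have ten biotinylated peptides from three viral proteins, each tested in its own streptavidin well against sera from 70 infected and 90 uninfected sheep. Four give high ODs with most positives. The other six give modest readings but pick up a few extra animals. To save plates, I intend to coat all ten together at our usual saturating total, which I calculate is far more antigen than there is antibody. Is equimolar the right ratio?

Best answer: Equimolar is fine, but start with just your four strong peptides. A shared well typically reads lower than the serum's best peptide alone, and the gap grows with each addition. The extra sheep found by your modest peptides are the likeliest to disappear.

Excess antigen does not protect you. Among N peptides, a given neighbor is identical only about 1/N of the time, so antibodies probably hold by one arm more often and wash off, although this explanation is unproven. Allow for losing a few points of sensitivity with strong peptides, and possibly twenty or more with moderate ones.

1. Rank the peptides by signal strength and by how many sheep recognize them, discounting reactions near the cutoff.
2. Mix the strong ones, ideally from several proteins, each at the total concentration divided by N.
3. Run the mixture and the individual peptides on the same sera with the same conjugate and substrate. Include weak and single-peptide reactors, and subtract each serum's no-peptide background.
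4. Set each mixture's own cutoff from uninfected sheep. It may be higher than your current cutoffs.
5. Calculate each serum's retention as mixed signal divided by highest individual signal, and summarize weak reactors separately. Sera whose best signal is below the mixture's cutoff divided by typical retention are at risk. If the cutoff were 0.2 and retention 0.5, that would mean anything under 0.4.
6. Add a modest peptide only if the larger mixture gains more positives than it loses at matched specificity.
7. Confirm sensitivity on independent sera against both separate wells and the best single peptide. If the loss is unacceptable, keep separate wells or find stronger epitopes.

Labs get differing results with small mixtures, even pairs, so let your own comparison decide.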